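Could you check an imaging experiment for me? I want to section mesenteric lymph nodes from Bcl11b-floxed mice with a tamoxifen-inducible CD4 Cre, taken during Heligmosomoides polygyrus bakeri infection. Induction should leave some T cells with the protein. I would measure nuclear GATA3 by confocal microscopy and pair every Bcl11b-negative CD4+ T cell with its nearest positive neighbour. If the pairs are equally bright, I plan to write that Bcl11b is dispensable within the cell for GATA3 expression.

Equally bright pairs arise when both cells are healthy, and also when both are impaired. The latter happens with dLck-iCre deletion of Bcl11b in this infection. Mesenteric node CD4+ T cells that keep the protein show reduced GATA3 like their deleted neighbours, despite an intrinsic defect in mutant cells. Whether your inducible driver behaves that way isn't established, so check the neighbours before trusting them.

Add separate mice given the same tamoxifen and infection, ideally with Cre but no floxed allele. Image their CD4+ T cells at identical settings. Your positive neighbours are usable controls if they match these cells. If they are dimmer, equal pairs cannot show dispensability.

Also schedule mixed bone marrow chimeras. Transplant CD45.2 mutant and CD45.1/CD45.2 Cre-negative floxed marrow, 1:1, into lethally irradiated CD45.1 hosts. Allow at least eight weeks, then induce and infect. Use flow cytometry to exclude host cells and compare the donors' GATA3+ IL-4+ frequencies among CD4+ T cells. Mutant cells falling behind responding controls are intrinsically defective.

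Leave "dispensable" out of the manuscript until these comparisons support it.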